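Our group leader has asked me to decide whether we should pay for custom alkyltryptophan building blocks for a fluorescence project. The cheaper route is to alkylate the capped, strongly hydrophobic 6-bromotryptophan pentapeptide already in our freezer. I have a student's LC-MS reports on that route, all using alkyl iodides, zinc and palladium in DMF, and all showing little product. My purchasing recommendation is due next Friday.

I cannot reject the cheaper route on DMF runs alone. Peptides this hydrophobic often dissolve badly there, then couple sluggishly and lose bromine. Before recommending a purchase, I will check dissolution and repeat one reaction in dry, degassed DMF/DMSO at 3:2 and at 3:1, since the evidence does not settle the best proportion. I want enough DMSO to help dissolve the peptide while DMF still dominates, as pure DMSO tends to yield less. I will integrate product separately from debrominated material. If product reaches roughly 80%, we can probably keep our money.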